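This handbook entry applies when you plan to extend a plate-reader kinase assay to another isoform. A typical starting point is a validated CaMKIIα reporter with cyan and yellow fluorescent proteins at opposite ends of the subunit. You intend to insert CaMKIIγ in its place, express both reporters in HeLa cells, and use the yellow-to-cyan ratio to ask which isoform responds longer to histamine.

The customary test is a ratio change on stimulation, which cannot show whether subunits have the neighbours that prolong CaMKII activity. A related sensor, Green Camui, is full size as α in cleared HEK293 lysate, yet yields abundant smaller species as β. Your γ reporter is an open case, and similar species could confound its time course.

1. Express γ with one fluorescent tag in parallel HeLa cultures. This reference helps separate the reporter's design from the isoform's own behaviour.
2. Clear the extracts and blot supernatants and pellets for the tag. Resolve any cleavage first, because fragments can resemble unassembled subunits.
3. Run reporter and reference by fluorescence size-exclusion chromatography. Include GFP-CaMKIIα to locate full complexes, since smaller species elute later.
4. If both run late or mostly pellet, change the extraction and test untagged γ by antibody, because the design may be blameless.
5. If only the intact reporter runs late, try new linkers or tag positions and retest, because the design is now the suspect.
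6. When both are intact and full size, proceed to calibration with calmodulin-binding and phosphorylation-site mutants.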